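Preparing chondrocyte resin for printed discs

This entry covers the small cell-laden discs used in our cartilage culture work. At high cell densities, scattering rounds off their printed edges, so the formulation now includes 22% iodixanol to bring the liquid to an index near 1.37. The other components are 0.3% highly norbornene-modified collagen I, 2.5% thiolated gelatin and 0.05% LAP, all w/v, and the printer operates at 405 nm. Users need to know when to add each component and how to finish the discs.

Combine all components before printing, as usual. Iodixanol has to be withheld when unmodified collagen is expected to set by warming, because a few percent can block fibril assembly. This resin sets through light-driven covalent bonds between norbornene and thiol groups, so that restriction does not apply.

1. Mix the modified collagen, thiolated gelatin, iodixanol and LAP at neutral pH under isotonic conditions. Shield the tube from light to prevent early curing.
2. Check that the index is 1.37–1.375. The liquid must match the cells during exposure to reduce scattering.
3. Fold in the chondrocytes and load the printer before the resin cools, since its gelatin can still set in the cold.
4. Expose at 405 nm, testing doses around 500 mJ/cm² for each new batch. An incubator cannot substitute for light, because highly modified collagen does not heat-set.
5. Rinse the discs, transfer them to medium and check viability to confirm that the cells tolerated printing.
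6. Measure stiffness after equilibration, because the compressive modulus can fall by about half over a day in buffer.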